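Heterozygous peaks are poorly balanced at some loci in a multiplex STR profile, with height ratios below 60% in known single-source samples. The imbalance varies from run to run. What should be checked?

Check the amount of amplifiable DNA going into the reaction first. Imbalance that changes between runs usually reflects random sampling of too few template copies, which becomes noticeable below roughly 100 to 200 pg of human DNA. Requantify, preferably by qPCR or otherwise by fluorometry, since absorbance often overestimates. Make fresh dilutions in low-EDTA TE, pipette at least 2 µL and aim for the kit's optimum, usually 0.5 to 1 ng. Extra cycles or longer injections raise the peaks without restoring balance.

Next consider inhibition and degradation, both of which reduce the effective input and tend to affect long amplicons most. Inhibition often delays the qPCR internal control and improves with a fivefold dilution, if there is DNA to spare, or with repurification. Degraded DNA gives peak heights that fall with size and does not improve on dilution, so use more template, a new extract or shorter amplicons.

If good control DNA is also unbalanced, look at setup and cycling. Thaw and mix reagents fully, use the full reaction volume, check edge wells for evaporation, and verify the program and ramp rate. Then try another cycler and a fresh reagent lot, one at a time.

The quickest way to separate these is to amplify an affected sample and the kit control in triplicate at 0.25, 0.5 and 1 ng, and inject one product twice. Balance that recovers with input indicates too little template, poor balance only in the sample indicates DNA quality, and poor balance in both at 1 ng indicates reagents or cycling. Duplicate injections should give nearly identical ratios. If they don't, examine the capillary and whether peaks are near the noise level or off scale.

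Should the same allele prove consistently weak in one sample, suspect a primer-site variant or, in cell lines, a copy number change. A kit with different primers usually corrects only the former. Where more DNA is unavailable, call a consensus from three amplifications and treat apparent homozygotes below your stochastic threshold as possible dropouts.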